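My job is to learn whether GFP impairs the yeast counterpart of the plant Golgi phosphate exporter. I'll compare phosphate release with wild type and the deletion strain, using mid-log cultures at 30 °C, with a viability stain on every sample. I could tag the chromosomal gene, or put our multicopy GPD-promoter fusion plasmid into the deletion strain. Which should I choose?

Dead cells spilling phosphate are the obvious concern, but the stain will reveal those. Less obviously, one route changes the protein's quantity along with its structure, and an abnormal quantity can obscure how well each molecule works. In mice, deleting part of a transcription factor can raise its level, and the extra apparently masks some of the defect.

My plasmid would introduce that confusion, though by another mechanism and in reverse. Overexpressing this protein raises phosphate release from yeast, so I might blame an innocent tag.

In plants, excess exporter can cause as much loss as deletion, despite good growth and mainly Golgi signal, probably through a faint plasma membrane fraction. I can only suspect the same route in yeast. I'll tag the chromosomal gene, keeping its promoter, confirm normal transcript levels in two isolates, and judge the tag by their efflux. The plasmid belongs in a separate gain-of-function test, in wild type against empty vector.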